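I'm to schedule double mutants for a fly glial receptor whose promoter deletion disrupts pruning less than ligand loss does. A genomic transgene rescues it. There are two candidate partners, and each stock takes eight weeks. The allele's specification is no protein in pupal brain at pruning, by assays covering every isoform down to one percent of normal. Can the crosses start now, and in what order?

An unrelated mutation would be the obvious fear, but rescue answers that. I pause longer over inferring a backup from a mild mutant, since a gene that is only dampened can supply its own apparent backup. Draper Δ5 does just that: it keeps some protein and usually prunes normally, while a coding null always shows a defect.

That trap needs leftover protein where and when the process occurs. This allele is already a verified protein null in the right tissue and stage, so redundancy is a reasonable next hypothesis.

I'll start both crosses now, in parallel, and book scoring once the stocks are ready in eight weeks. Each double will go beside its single mutants, the ligand null and wild type, scored for penetrance and severity.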